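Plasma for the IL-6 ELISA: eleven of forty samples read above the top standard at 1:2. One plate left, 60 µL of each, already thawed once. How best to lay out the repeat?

Run all eleven at 1:10, 1:100 and 1:1,000, each in duplicate. With only one plate, a wide span is your best protection, since IL-6 in very sick patients can reach tens or hundreds of ng/mL. That takes 66 wells, and seven standards plus a blank in duplicate take another 16. Use the remaining 14 for duplicates of two kit controls and five previously in-range samples at their original 1:2, if you have enough left, to check agreement between plates.

Assuming 100 µL per well, add 25 µL of plasma to 225 µL of the kit's plasma diluent. Transfer 25 µL of that into another 225 µL, then repeat once more, mixing well and changing tips each time. Each tube then covers its duplicates, and you keep about 35 µL of plasma in reserve. If your curve spans much less than a hundredfold, or a sample was only just above the top standard, 1:5, 1:25 and 1:125 gives closer spacing, but keep the wide series for anything that saturated the reader. The 1:5 start needs about 55 µL, so it leaves almost no reserve.

A second thaw is unlikely to matter much for IL-6. Thaw on ice, mix gently and spin at about 10,000 g for five minutes to clear fibrin. Prepare all dilutions before you start loading so incubation times stay even, and refreeze the remainder promptly.

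Report the dilution that falls nearest the middle of the curve, multiplied by its dilution factor. Where two are in range, their corrected values should agree within about 20%. If the more dilute one comes out clearly higher, matrix interference is likely, so favour it provided it is comfortably above the lowest standard. The bridging samples should also agree with the first plate within about 20%. Should anything still be off scale at 1:1,000, report it as above that limit and keep it in a rank-based analysis.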